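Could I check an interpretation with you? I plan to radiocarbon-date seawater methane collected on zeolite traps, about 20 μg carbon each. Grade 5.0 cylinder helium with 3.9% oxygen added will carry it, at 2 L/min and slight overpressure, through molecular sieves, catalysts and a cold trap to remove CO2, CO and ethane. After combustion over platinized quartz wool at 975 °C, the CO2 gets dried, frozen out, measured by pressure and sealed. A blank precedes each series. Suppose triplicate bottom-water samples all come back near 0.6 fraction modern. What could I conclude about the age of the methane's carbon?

Let's follow a methane molecule off the zeolite. It passes the sieves, catalysts and cold trap untouched, as intended, and burns at 975 °C. If some neighbours stay behind, we get slight fractionation, but the usual carbon-13 normalisation handles that.

Now we follow one that starts in the helium cylinder. It survives exactly the same journey and freezes into the same tube, with more arriving every minute. Overpressure keeps room air out but cannot help here.

Are there enough to matter? Grade 5.0 allows 10 ppm total impurities, with hydrocarbon limits commonly around 0.5 ppm. At 2 L/min we pass about five moles of gas hourly, so even 0.1 ppm methane delivers roughly 6 μg of carbon per hour, probably radiocarbon-dead. Adding 13 μg to 20 μg of fully modern carbon gives us 0.6. That takes only about an hour at 0.2 ppm. Your cylinder may be cleaner, but its grade doesn't guarantee that, and triplicates sharing it would agree regardless.

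The blank will reveal this carbon if it runs with the same gases, hot furnace and collection time. We still need its mass and isotopic composition to correct the result.

So we cannot yet assign the apparent age of about 4,100 radiocarbon years to the methane. Uncorrected, it is probably too old, and the carbon could even be modern. We should measure full-duration blanks, process 20 μg modern and fossil methane standards, and correct by mass balance. If the blank is several micrograms, we should combust and scrub the carrier upstream of the sample trap.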